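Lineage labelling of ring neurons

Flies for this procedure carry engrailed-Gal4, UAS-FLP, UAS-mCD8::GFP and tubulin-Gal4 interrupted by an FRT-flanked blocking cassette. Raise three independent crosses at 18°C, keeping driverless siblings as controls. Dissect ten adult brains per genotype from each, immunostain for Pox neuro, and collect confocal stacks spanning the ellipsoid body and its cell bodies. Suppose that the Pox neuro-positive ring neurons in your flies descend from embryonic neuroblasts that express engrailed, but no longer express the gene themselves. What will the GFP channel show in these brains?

The outcome depends on whether a brief period of engrailed expression leaves a permanent record. In the embryonic neuroblast, engrailed-Gal4 drives FLP, which excises the blocking cassette. The tubulin promoter then drives Gal4 in that cell and all its descendants, maintaining mCD8::GFP regardless of whether engrailed remains active.

Suppose the experiment nevertheless ended with unlabelled ring neurons and the false conclusion that they have another origin. Driverless siblings would look properly dark, since they cannot reveal failed excision. The responsible step would be too little FLP during the embryonic window, made more plausible by the weaker activity of Gal4 at 18°C. However, development also takes about twice as long at that temperature, engrailed is expressed in the neuroectoderm before the neuroblasts emerge, and a single excision in a founder suffices. An occasional missed or partly labelled lineage is plausible, but failure across thirty brains is unlikely.

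The opposite error would be labelling without engrailed ancestry. Leaky FLP or cassette read-through would show up in the siblings, provided they carry the other three transgenes. Ectopic activity of the driver would escape that control, but it would have to hit these particular lineages repeatedly. Here the ancestry is given, so this would not alter the prediction.

The GFP channel should therefore show labelled Pox neuro-positive ring neurons, with membrane fluorescence outlining their cell bodies around the stained nuclei and following their processes through the bulb into the rings of the ellipsoid body. Most or all should be labelled, perhaps with some mosaicism between brains or hemispheres. Other cells with current or past engrailed expression will also be green, while driverless brains should be essentially dark. The signal records the neurons' ancestry and does not imply that they express engrailed in the adult.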